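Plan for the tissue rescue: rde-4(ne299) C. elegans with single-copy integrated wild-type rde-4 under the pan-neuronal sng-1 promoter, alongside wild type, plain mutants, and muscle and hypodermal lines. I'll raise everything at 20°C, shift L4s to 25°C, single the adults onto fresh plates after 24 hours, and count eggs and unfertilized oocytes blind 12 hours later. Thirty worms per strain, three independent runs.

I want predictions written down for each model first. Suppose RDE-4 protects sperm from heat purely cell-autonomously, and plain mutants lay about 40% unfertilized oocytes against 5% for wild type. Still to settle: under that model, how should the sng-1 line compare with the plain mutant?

Single-copy insertions escape much of the germline silencing that affects repetitive arrays, so it is worth asking whether this line could make RDE-4 in developing sperm. That would give rescue even under the cell-autonomous model. However, escaping silencing only permits expression. The promoter or flanking DNA would still have to drive enough in germ cells to restore function. sng-1 encodes a synaptic vesicle protein, and nothing here suggests that its promoter does this. If the muscle and hypodermal constructs share the insertion site and 3′ UTR, leakage caused by either should also show up in those lines. Leakage would be worth checking if rescue appeared, but it is no reason to predict rescue.

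Under the cell-autonomous model, the sng-1 line should look like the plain mutant, with about 40% unfertilized oocytes against 5% for wild type. Its sperm still lack RDE-4, and restoring the protein in neurons does nothing for them. The muscle and hypodermal lines should also sit near 40%.

The three runs will scatter, so I'll compare each line with the mutant from the same run, using each worm's unfertilized fraction as the observation. I expect small differences with no consistent direction, while wild type stays well below all four mutant-background strains. A reproducible fall toward 5% in the sng-1 line alone would go against this prediction and favour a contribution from neurons.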